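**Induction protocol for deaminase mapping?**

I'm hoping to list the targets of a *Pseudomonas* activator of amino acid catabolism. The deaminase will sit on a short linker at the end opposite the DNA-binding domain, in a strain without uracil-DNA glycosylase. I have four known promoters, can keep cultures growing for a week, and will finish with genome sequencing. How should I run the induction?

**Accepted answer**

People usually worry about obstructing DNA binding, but your orientation is already the recommended one. Think instead about propagating altered cells alongside potential replacements, since any growth advantage compounds. Hamster cultures meant to lack a surface sugar can fill up within weeks with cells, of unknown origin, that make it.

Your replacements would be bacteria with fewer damaged promoters, so a week's induction could shorten your target list.

Editing can peak after roughly a day and then fall despite continued induction, probably because edited cells are outgrown. Measure your own optimum. Induce at an OD600 near 1.0, dilute fivefold into fresh inducer every 12 hours, and keep pellets at 12, 24, 36 and 48 hours. Sanger sequence your four promoters and submit the peak samples. If you can't run that series, harvest at 24 hours.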